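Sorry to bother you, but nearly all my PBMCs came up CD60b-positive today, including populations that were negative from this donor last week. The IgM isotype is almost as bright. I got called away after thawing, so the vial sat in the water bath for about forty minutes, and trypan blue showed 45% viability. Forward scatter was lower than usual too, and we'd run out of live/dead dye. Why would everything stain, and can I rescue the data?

Dead and dying cells are almost certainly binding IgM nonspecifically. Forty minutes in warm DMSO explains the poor viability and low scatter, and the bright isotype means today's CD60b data aren't reportable. Tight scatter gating may give a rough look, but won't exclude all the damaged cells.

For the repeat:

1. Thaw a new vial until a sliver of ice remains, dilute promptly into 10 mL warm medium, and spin at 300 g for 10 minutes.
2. Rest the cells for an hour or two, aiming for over 80% viability.
3. Block Fc receptors, stain cold and include the isotype.
4. Borrow DAPI, PI or 7-AAD for viability if you're running unfixed cells.

If that was the last vial, try dead cell removal beads on any leftovers and restain.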